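If you modelled receptors for drug screening, you would assume that a good model must hold a known compound just as the crystal does. Yet enforcing that can throw away the best performer. Screening uses the empty pocket, and one moulded around a strange pose possibly welcomes other drugs.

If you studied parent-specific DNA methylation, you might equally assume that the informative sites lie inside catalogued regions. Sometimes most lie in gaps or just outside, and a real loss goes underreported. Both times, a description of the familiar case has become an entrance exam.

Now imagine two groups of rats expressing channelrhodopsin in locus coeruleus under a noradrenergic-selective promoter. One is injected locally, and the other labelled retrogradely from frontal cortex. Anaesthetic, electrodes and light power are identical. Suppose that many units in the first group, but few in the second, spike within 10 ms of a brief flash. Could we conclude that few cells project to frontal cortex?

Notice that one pass mark decides who exists. Anything real but atypical disappears, so a group rich in atypical members looks small. The prompt spike is our crystal pose, and the time window our catalogue boundary. Retrograde photocurrents may be only a third to a half of local ones, as they are after spinal labelling, and smaller currents take longer to reach threshold. We could confuse weak expression with a sparse projection.

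Can we trust late spikes? Here, activating labelled cells appears to inhibit their neighbours, so units excited only by long pulses should count as tagged. Laboratories disagree, so check: stain for selective expression, and collision-test some slow units from cortex.

Then recount both groups using ten to twenty 1 s pulses, around 20 mW, 15–20 s apart. Tag each unit that consistently fires above its preceding second, at p < 0.01, with its waveform unchanged. Since labelling is incomplete, treat even that count as a minimum.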